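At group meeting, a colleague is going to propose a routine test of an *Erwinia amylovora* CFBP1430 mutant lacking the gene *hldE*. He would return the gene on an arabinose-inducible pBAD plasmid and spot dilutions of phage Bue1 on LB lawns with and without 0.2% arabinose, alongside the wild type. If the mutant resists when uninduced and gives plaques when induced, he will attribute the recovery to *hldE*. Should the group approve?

An induced culture differs from an uninduced one in both gene expression and exposure to the inducer, so the comparison identifies the gene only when the inducer cannot rescue alone. That condition fails in CFBP1430 lacking the sugar-metabolism gene *pgm*. There, 0.2% arabinose on LB restores infection by Bue1, L1 and S2 without the gene, and rescue must be measured against an induced mutant carrying empty plasmid.

His proposal shares that background, sugar and phage, but the deleted gene is *hldE*. Arabinose alone does not restore Bue1 infection in the CFBP1430 *hldE* deletion. This holds regardless of what lies behind the *pgm* effect, so the sugar offers no competing explanation for his plaques.

He should pour matched plates with and without arabinose, spot the same dilutions on each lawn, and compare the induced and uninduced titers. The wild type will confirm that the phage is active. No additional inducer control is needed. The group should approve the plan as written and credit *hldE* if induction restores infection.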